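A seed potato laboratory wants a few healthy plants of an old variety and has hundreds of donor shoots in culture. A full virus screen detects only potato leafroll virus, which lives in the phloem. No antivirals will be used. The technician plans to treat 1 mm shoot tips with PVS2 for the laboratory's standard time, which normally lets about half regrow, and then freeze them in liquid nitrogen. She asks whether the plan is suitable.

**1. The usual approach uses an exposure that gives good regrowth, but this can spare infected cells. When does that matter?**

It matters when freezing alone must remove a stubborn virus, such as Potato virus S, that persists near the meristem. Exposure then needs extending until only about 3–5% of frozen tips regrow, a provisional target with little evidence behind it. Shorter or moderately longer soaks are unlikely to help.

**2. Does that problem arise here?**

It does not, because the only virus present is confined to the phloem. The meristem has no differentiated phloem, and the more mature tissue that houses the virus is generally killed by freezing after an ordinary exposure. An extreme soak would waste most of her plants.

**3. What should the technician do?**

She should proceed at the standard time, then freeze, thaw and recover the tips as usual. Since clearance is never guaranteed, she should check each regenerant by RT-qPCR after three months and check the negatives again after three months in the greenhouse.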